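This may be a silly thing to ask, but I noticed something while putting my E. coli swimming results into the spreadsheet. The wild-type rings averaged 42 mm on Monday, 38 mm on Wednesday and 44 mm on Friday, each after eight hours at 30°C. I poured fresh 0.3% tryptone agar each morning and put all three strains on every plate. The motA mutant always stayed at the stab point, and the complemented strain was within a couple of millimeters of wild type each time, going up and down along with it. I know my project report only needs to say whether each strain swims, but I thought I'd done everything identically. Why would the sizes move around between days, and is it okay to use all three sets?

It's fine to use all three sets. A spread of 38 to 44 mm is good reproducibility for swimming plates, and it doesn't suggest you did anything wrong.

Soft agar is very sensitive to small differences you can hardly control. A little more evaporation during melting or drying makes it firmer and slows the cells down, and slight changes in temperature or inoculum add up over eight hours. Your complemented strain rising and falling with the wild type is just what you'd expect from those shared conditions, and putting all three strains on every plate was the right way to allow for them.

For the report, treat each day as one independent replicate. The wild type averaged about 41 mm with a standard deviation of 3 mm, and you can give the same figures for the complemented strain alongside a photo of one plate. Your conclusion is that the wild type swims, the motA mutant doesn't, and complementation restored swimming in all three experiments.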